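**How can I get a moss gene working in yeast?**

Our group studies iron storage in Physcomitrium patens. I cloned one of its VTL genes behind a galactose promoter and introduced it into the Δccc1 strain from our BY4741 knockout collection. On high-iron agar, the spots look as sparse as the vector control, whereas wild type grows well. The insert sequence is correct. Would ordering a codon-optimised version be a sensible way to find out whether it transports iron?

Most people would try codon optimisation or pick more colonies, but both leave the host unchanged, and the host can decide this result. Some plant VTLs give no rescue in BY4741 Δccc1 even though they protect DY150 Δccc1 from high iron.

Ask another laboratory for that W303-derived mutant and its parent, then test the plasmid you already own. Spot fivefold dilutions on selective galactose agar with and without 5 mM FeSO4. Alongside it, run vector-only parent, vector-only mutant and mutant expressing Arabidopsis VIT1, plus a proven VTL if available. All must be DY150, and all should grow on the unsupplemented plate. Provided iron suppresses the vector-only mutant and spares the positive controls, even a modest, repeatable advantage over that mutant counts.

The background effect is unexplained and thinly documented, so only this retest will tell you whether it applies to your moss protein. If DY150 is negative too, reduce the iron and examine protein accumulation and localisation. Poor accumulation would then give you a reason to consider the synthetic gene.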